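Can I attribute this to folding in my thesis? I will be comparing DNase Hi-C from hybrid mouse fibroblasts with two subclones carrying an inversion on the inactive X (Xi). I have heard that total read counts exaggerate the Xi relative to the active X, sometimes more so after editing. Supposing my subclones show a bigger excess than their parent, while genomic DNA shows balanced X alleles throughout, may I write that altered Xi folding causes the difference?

No. You can state that intrachromosomal pairs inflate Xi counts, by roughly 10–20%, and that edited clones can exceed their parent without gaining a chromosome. Folding is only a candidate for that difference, alongside clone or library properties such as the intrachromosomal fraction.

Recount using only interchromosomal pairs, dividing the Xi-to-active-X ratio by the matching genome-wide parental ratio in each library. Balanced cells come within a few percent of 1. Report that value beside your DNA result, attribute the removed excess to intrachromosomal pairs, and offer folding as a hypothesis in your discussion.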